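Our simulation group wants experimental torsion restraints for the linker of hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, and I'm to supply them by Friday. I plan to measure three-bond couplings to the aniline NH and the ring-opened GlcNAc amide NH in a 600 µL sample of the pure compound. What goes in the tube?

Needing both NH protons decides it: I want pH 9.4 and 5 °C. My instinct says pH 6, to protect the amide, but this amide is still readable at 9.4 in the cold, and that is the best pH for the pair. For 1 mM, I need 0.6 µmol in 600 µL of unbuffered 95% H2O/5% D2O. The couplings can come straight off the 1D spectrum. I'll verify that the carbon-bound protons have the same shifts as at pH 6, and then send the values over for use with restraints from that pH.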